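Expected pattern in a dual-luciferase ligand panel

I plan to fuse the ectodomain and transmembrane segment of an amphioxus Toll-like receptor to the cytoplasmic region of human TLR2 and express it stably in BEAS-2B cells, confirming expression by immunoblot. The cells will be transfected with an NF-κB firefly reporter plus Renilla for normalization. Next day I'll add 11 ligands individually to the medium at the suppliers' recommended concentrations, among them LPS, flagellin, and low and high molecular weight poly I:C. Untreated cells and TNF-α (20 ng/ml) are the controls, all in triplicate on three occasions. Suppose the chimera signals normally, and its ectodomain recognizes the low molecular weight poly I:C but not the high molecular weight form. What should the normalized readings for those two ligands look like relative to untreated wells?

Your reporter will register NF-κB activation from any receptor in the cell, so the first thing to consider is what BEAS-2B cells do without the chimera. These bronchial epithelial cells express their own TLR3 and respond well to poly I:C added to the medium. Both size classes can reach that receptor and activate NF-κB through TRIF, and the high molecular weight form is often at least as potent. The cells also have RIG-I and MDA5, although those matter more when the RNA is delivered to the cytoplasm.

For you to see a response to the short form alone, this background would have to be negligible. That is unlikely, because suppliers' recommended concentrations are chosen to activate mammalian TLR3. The endogenous response could easily equal or exceed the chimera's contribution. Renilla corrects for transfection and cell recovery, TNF-α shows that the reporter works, and the immunoblot shows that the protein is present, but none of them tells you which receptor produced the signal. The same problem applies to other ligands in your panel, particularly flagellin acting through endogenous TLR5.

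I would therefore expect both poly I:C forms to read clearly above untreated wells, roughly severalfold or more, even though your chimera recognizes only one. The high molecular weight signal would come from the host's receptors, and the low molecular weight signal from those plus the chimera. Either could be larger, so their ranking won't reveal the specificity. Run the same panel on matched empty-vector cells, ideally also with a signaling-dead chimera. The pattern you want is extra induction over those cells with the low molecular weight form and no extra induction with the high. If the background leaves little room to see that, titrate the ligands down, knock out TLR3, or use a host you have confirmed is unresponsive to added poly I:C.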